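Cells loaded with dobutamine release it through the transporter OCT1. Adding a second substrate, sumatriptan, outside ought to hasten release, yet slows it, possibly because the newcomer accumulates inside and occupies the exit. How well a molecule uses shared machinery depends on what else can reach that machinery.

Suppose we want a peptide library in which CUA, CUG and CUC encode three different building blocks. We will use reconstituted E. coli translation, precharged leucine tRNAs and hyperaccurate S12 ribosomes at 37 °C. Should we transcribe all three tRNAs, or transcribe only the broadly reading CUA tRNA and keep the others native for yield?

Here too, several users need one site, so a strong one can crowd out a weak one. The ribosome corresponds to the transporter, the CUA transcript to dobutamine, and the native CUG reader to the newcomer. This rival also delivers its own cargo, so library members would contain residues that their sequences do not predict.

Choose three transcripts, because evenly matched tRNAs divide a codon box more cleanly. Retained natives invade despite mismatches, probably helped by their modifications. Hyperaccurate ribosomes remain useful, since they reject third-position G:A pairs (anticodon base first), but they admit the C:A pair that opens CUA to the CUG reader.

Measure each codon's division first with isotope-labelled leucines, at 5 µM per tRNA. Then recheck with the actual building blocks, starting at 10–15 µM and raising any tRNA that loses its codon toward 30 µM.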